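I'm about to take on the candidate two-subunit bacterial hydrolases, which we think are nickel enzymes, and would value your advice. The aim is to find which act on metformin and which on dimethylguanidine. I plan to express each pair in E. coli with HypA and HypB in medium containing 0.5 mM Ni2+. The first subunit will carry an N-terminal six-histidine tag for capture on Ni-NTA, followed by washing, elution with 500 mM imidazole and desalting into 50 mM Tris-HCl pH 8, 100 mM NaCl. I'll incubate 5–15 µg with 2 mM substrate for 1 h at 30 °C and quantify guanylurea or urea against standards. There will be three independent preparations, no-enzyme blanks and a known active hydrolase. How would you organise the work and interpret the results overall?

My first thought is whether purification could disturb the nickel. To create false negatives, the resin or imidazole would have to strip nearly all of it. Metal in a buried hydrolase site, loaded with HypA and HypB in nickel-rich medium, should largely survive brief exposure, and desalting removes imidazole and free metal. Partial occupancy could shift specific activities, but is unlikely to change which substrate an enzyme accepts. Some HypB might co-purify, but it hydrolyses neither substrate and would only inflate the protein measurement.

I also consider the long incubation. Each reaction has ample enzyme, so a good catalyst may exhaust the substrate while a weak side activity accumulates appreciable product. That suits a sensitive screen, although it means that endpoints cannot rank preferences.

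I would go ahead as planned. I would confirm both subunits on a gel, then test every pair against both substrates alongside the blanks and known hydrolase, measuring guanylurea from metformin and urea from dimethylguanidine with a method validated for each. Product clearly above blank in all three preparations assigns that activity to the pair. For positives, especially those acting on both substrates, I would follow with diluted enzyme and initial rates across substrate concentrations to compare catalytic efficiencies. I would report negatives as having no detectable activity under these conditions, and check subunit recovery and nickel content for any pair inactive on both before concluding that its substrate lies elsewhere.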